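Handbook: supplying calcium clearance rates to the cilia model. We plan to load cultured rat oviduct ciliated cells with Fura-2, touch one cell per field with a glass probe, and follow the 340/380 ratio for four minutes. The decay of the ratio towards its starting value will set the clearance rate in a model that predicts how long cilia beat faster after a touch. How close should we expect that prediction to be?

Expect too short a prediction if the resting ratio drifts down, and too long a one if it drifts up. In these cells, the two signals can decline at different rates, and a fixed baseline passes the resulting drift into the clearance rate.

1. Image an untouched field for four minutes with your normal illumination, because this shows the change that needs no stimulus.
2. Plot both channels and the ratio, with and without background subtraction. If subtraction removes the drift, or the drift is negligible beside your smallest response, a fixed baseline will do.
3. Otherwise, first try fitting D(t) = a·exp(−bt) to at least 10 seconds of whole-field ratio before the touch. Exclude the final frames, where calcium generally has not recovered.
4. Fit the same window in the untouched field and check that it predicts all four minutes, because a bad extrapolation adds error.
5. If it does, calculate R(t)·D(0)/D(t) from your ratio R, and give the model the corrected rates. If it misses, hold the rates back and investigate the drift.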